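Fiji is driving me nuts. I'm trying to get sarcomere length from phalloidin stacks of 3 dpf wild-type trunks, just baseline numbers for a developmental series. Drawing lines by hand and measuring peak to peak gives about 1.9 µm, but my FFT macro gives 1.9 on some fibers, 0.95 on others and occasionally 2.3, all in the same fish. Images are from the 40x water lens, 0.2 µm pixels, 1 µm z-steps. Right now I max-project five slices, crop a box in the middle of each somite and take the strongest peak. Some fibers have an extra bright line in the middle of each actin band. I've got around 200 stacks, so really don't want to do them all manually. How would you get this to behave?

Your real value is almost certainly about 1.9 µm. The 0.95 is the second harmonic: the extra line, probably the Z-disc where thin filaments overlap, adds a half-period repeat that sometimes wins. Restrict the peak search to periods of 1.5 to 2.6 µm, rather than taking the strongest peak overall.

The 2.3 is probably geometry or coarse frequency bins. Measuring 35 degrees off the fiber axis turns 1.9 into 2.3, and in a 64-pixel box neighboring bins fall at 1.83, 2.13 and 2.56 µm. Projecting five slices also superimposes fibers with different angles.

I'd use single slices and tile each somite with boxes about 15 to 20 µm long, avoiding the myosepta. Subtract the mean, apply a Hann window, zero-pad to 256 pixels and take the 2D FFT. Calculate the period from the peak's radial distance, which handles in-plane rotation. Reject weak peaks and those at the search limits, then report a median per fish.

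Test this on ten stacks against your hand measurements, including the troublesome ones, and save overlays of accepted boxes. If a 2.3 survives and also measures 2.3 by hand, that fiber may be stretched, so exclude bent trunks. If the FFT stays fussy, autocorrelation along the fiber axis, searched over the same range, is a good fallback.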